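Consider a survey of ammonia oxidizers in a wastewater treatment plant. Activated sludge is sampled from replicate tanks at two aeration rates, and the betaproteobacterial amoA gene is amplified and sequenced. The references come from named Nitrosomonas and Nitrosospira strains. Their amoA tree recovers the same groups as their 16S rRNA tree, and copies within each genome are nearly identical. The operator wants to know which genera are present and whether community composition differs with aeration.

Before naming functional gene amplicons, ask whether the gene's history follows that of its hosts. Trouble arises with genes such as nrfA, where one gene clade spans several phyla and one taxon appears in several clades. A classifier's bootstrap votes then scatter among unrelated organisms, often leaving only the name Bacteria. The remedy in that case is to prefix every rank of each reference lineage with its gene clade.

In this survey, the two trees recover the same groups, and a genome's copies agree. Similar sequences already share organismal labels, so prefixes would add little. Ordinary classification is appropriate, and it proceeds as follows.

1. Filter the reads for quality, remove chimeras and off-target sequences, and align the remainder to the references.
2. Cluster the reads into OTUs. OptiClust at 97% similarity is a reasonable start, although the choice of algorithm is likely to matter less for a narrow group than for a highly diverse gene.
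3. Prepare a taxonomy file containing each reference's ordinary lineage from domain to genus.
4. Classify the OTU representatives with a naive Bayesian classifier, such as mothur's classify.seqs. The cutoff refers to bootstrap support rather than percent identity, and 50 is permissive. Classify held-out references to choose a value with an acceptable error rate.
5. Report the deepest supported taxon for each OTU, and sum relative abundances by genus within each tank.
6. Compare aeration rates by PERMANOVA on the full OTU table, treating tanks as the replicates. Repeat the rarefaction about ten times to see whether the conclusion is stable.

If an abundant OTU remains unnamed, place it on the reference tree and check whether it lacks a close cultured relative or is an artifact. The genus summary can otherwise be read directly as a description of the ammonia oxidizers that these primers detect.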